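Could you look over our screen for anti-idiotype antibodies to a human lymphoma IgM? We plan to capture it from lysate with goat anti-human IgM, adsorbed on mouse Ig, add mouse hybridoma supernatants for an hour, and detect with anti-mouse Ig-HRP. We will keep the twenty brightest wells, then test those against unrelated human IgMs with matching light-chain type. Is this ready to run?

Antibodies to constant regions are the usual concern in an idiotype screen, but your panel of unrelated IgMs will expose those.

I would look earlier, where you rank samples using a detector that reports any mouse antibody, however it came to be held. That is safe only if the target is the sole thing holding it. A capture serum may also grip the target's counterpart from another species, and adsorption does little about that if the counterpart is scarce on the column.

Your supernatants supply such a counterpart whenever a hybridoma secretes IgM. Anti-human IgM can bind mouse IgM even after adsorption on mouse Ig, probably because the μ chains share epitopes and the adsorbent is mainly IgG. Your brightest wells might thus be bright merely for secreting IgM. The panel would reject them if run on the same capture coat, but by then you could have discarded the real anti-idiotypes.

Before the fusion, run irrelevant mouse IgM and IgG through the assay at supernatant-like concentrations, with and without lysate. An IgM signal that depends on the coat and survives omission of lysate indicates direct capture.

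Then add a parallel set of plates developed with protein G-HRP, which sees IgG but neither mouse nor human IgM. These need a F(ab')2 coat, since whole goat IgG would bind the detector. Irrelevant IgM should read at background there, while a known mouse IgG against human IgM stays positive. Keep your present plates for their sensitivity, isotype the hits, and choose your twenty from the IgG wells that need lysate.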